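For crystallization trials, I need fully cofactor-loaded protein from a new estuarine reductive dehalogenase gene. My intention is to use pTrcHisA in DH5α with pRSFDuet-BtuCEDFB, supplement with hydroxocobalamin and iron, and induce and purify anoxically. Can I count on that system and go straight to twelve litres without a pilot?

No. Even with that helper, cobalt occupancy ranges from about a tenth to nearly complete, depending on the enzyme, and only TmrA is known to do better in DH5α.

Grow small cultures of DH5α and BL21(DE3), each with and without the helper, and include a TmrA control. Compare early and overnight product from matched cell masses. Purify from the best culture and divide moles of cobalt by moles of protein. Full loading means one cobalt, along with eight irons and eight sulfides. Commit the twelve litres once your pilot approaches that.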